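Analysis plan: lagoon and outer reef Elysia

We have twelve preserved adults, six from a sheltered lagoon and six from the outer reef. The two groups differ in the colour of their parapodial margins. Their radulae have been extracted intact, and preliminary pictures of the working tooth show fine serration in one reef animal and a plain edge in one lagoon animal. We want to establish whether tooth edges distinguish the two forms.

Both edge types can occupy one radula, with denticles on old teeth despite a smooth working tooth, so the preliminary contrast could reflect which teeth were photographed. We will survey every accessible, fully formed tooth by SEM, covering the ascending limb, active tooth and entire descending limb. Each will be logged by position as denticulate, smooth after tilting, or unscorable. We will tabulate denticulate over scorable teeth per animal and limb. Any variation within individuals will be reported as a finding and will rule out separating the forms on this character alone.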